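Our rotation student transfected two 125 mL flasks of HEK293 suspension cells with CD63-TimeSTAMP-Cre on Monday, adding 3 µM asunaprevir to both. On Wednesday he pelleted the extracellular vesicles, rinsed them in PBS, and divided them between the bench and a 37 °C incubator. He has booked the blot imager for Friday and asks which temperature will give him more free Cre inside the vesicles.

He should transfect new flasks and leave out the asunaprevir entirely. Vesicles made with it remain almost completely uncleaved after rinsing, and days at either temperature are unlikely to help. The uninhibited linker seems to cut slowly enough that Cre gets loaded anyway. He should harvest at about 48 hours, then use or freeze the purified vesicles, regarding their cleaved fraction as final. Blotting equal particle numbers from both batches for free Cre, near 38 kDa, will check this. If he needs more, he can try a DnaB mini-intein linker.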